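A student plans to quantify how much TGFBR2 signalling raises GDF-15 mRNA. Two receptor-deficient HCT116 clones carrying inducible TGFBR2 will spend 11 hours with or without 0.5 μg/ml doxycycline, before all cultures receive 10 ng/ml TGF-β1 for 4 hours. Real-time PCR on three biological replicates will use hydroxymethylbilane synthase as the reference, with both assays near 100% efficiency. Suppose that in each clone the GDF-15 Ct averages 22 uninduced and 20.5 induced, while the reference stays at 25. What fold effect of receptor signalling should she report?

What does the Ct respond to? It tracks the amount of GDF-15 cDNA, whatever caused the transcript to accumulate. Subtracting the reference gives us −3 uninduced and −4.5 induced, so ΔΔCt is −1.5. With doubling each cycle, that is about 2.8-fold, and the steady reference gives us no reason to suspect normalisation.

Now we ask what else could give that signal. Both arms receive TGF-β1, but only one receives doxycycline, which can inhibit mitochondrial translation, and GDF-15 responds to mitochondrial stress. Both clones would share such an effect, so their agreement cannot exclude it. However, the drug would have to nearly triple the transcript at about 1 μM within 15 hours. Marked stress responses generally involve doses of several to tens of μg/ml or longer exposure, as existing respiratory proteins take time to run down. A small contribution is possible, but one approaching 1.5 cycles is unlikely.

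Could anything hide signal? Leaky receptor expression would let the uninduced cells respond to ligand and shrink the difference. Nothing here points to substantial leak, and describing the result as induced relative to uninduced keeps it accurate either way.

If receptor signalling did nothing to GDF-15, we would therefore expect both arms to sit near Ct 22. We can check that expectation cheaply by giving the same doxycycline and ligand treatment to parental cells lacking the inducible receptor. A drug effect would persist there, whereas a receptor effect would disappear. This is cleaner than simply omitting ligand, since serum and the cells themselves can supply TGF-β. We would expect little or no shift.

She should report about a 2.8-fold increase in GDF-15 mRNA in each clone on TGFBR2 induction, relative to uninduced cells, after 4 hours of TGF-β1. Restored receptor signalling is the likeliest explanation.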